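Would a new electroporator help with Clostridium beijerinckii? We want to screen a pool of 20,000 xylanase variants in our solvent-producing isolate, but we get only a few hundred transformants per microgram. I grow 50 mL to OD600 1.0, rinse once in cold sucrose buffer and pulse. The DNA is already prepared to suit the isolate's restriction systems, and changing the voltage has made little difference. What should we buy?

Try younger cells before spending anything. All your voltage adjustments used dense cultures, and pulse settings may do little for cells that take up DNA poorly.

With the related C. acetobutylicum, collecting at OD600 0.2–0.25, together with two washes, DMSO and longer recovery, can raise yields by orders of magnitude. Not every lab sees that gain, and your isolate may prefer another density, so test it directly.

Harvest 320 mL at OD600 0.25, 160 mL at 0.5 and 80 mL at 1.0. The extra volume keeps the young sample from simply having fewer cells. Wash each twice in ice-cold anaerobic buffer, bring each to 1.6 mL at matching cell concentration and add DMSO to 10%. Pulse with equal amounts of one replicating plasmid at your existing settings.

Give all three an identical four-hour recovery, since extra growth can masquerade as better uptake. Plate tenfold dilutions and compare colonies ÷ (µg DNA × fraction plated). Repeat on another day, then use the best density for your xylanase pool.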